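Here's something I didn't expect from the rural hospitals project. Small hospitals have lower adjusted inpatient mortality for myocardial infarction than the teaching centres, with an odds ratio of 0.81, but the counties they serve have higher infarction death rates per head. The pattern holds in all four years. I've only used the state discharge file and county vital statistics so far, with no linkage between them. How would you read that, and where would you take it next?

My best bet is that transfers create the small hospitals' advantage. A patient sent on counts as a survivor there, and any later death is charged to the teaching centre. Four consistent years argue against chance, but this bias would recur annually.

Next likeliest is that more rural patients die before admission, at home, in transit or in the emergency department, and so appear only in vital statistics. Rural counties may also simply have more infarctions, or certifiers who more readily attribute sudden deaths to infarction.

You can check much of this without linkage. Tabulate discharge disposition by hospital type and refit without transfers in or out, treating that as a sensitivity test because transferred patients are selected. Then compare inpatient fatality by county of residence, wherever patients were treated, counting transfer chains once by dropping the transfer-out records. If the rural advantage disappears, transfers or referral patterns probably explain it. If it persists, see whether small hospitals have an unusually low share of deaths on arrival day. They may be recording those as emergency visits, in which case refit without same-day stays, both deaths and survivors, at all hospitals.

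Then age-standardize the county rates and split them by place of death. An excess outside hospital points towards access or certification, and if it fades when you use all heart disease deaths, suspect certification. Admissions plus deaths before admission give a rough incidence.

Request linkage now, so you can estimate 30-day mortality attributed to the first hospital. Until then, I wouldn't present 0.81 as evidence of better care.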